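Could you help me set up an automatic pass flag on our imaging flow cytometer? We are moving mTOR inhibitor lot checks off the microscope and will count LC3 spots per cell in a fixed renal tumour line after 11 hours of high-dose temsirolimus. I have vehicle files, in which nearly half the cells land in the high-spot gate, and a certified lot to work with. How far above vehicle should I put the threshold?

A spot count records autophagosomes that have formed and have not yet been destroyed, whichever instrument does the counting. Your vehicle files suggest high basal flux, and in such cells active inhibitor can speed removal enough to lower the count. A threshold above vehicle might therefore reject every good lot.

First run the certified lot at your exact dose and time in at least three independent experiments, holding medium and density steady. Use its treated/vehicle ratios to set both the direction and the limits of the flag. The evidence for a decrease is limited to one line at a high dose, so this check matters most.

Include chloroquine alone and with drug, check viability, and keep the spot mask fixed. If the certified lot lowers counts, pass lots that fall within its range, provided chloroquine prevents the fall and a companion blot shows less LC3-II and loss of phospho-S6 with drug alone. Quarantine lots with flat or higher counts. Void the run if the certified lot fails or chloroquine alone produces no accumulation.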